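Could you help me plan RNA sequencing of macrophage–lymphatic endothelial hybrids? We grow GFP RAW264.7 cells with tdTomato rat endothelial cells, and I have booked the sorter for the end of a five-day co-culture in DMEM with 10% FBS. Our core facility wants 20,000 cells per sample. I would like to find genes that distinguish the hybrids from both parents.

Change the medium first, because 10% FBS will leave you very few hybrids to sequence. Attach the cells overnight in 5% FBS, rinse three times with calcium- and magnesium-free DPBS, then culture for five days in serum-free, low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA. Something approaching a third of the red cells may become double-positive. Starve both parental monocultures identically so that starvation genes do not masquerade as hybrid genes. Before making libraries, inspect sorted cells for shared cytoplasmic labels and multiple intact nuclei, since engulfment also produces two-colored cells.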